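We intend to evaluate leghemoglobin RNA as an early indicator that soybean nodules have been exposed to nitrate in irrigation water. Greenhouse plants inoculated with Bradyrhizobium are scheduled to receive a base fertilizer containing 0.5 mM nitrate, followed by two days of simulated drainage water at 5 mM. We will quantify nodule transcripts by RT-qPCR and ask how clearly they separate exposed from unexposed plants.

Leghemoglobin transcripts can fall at nitrate concentrations too low to hinder nodulation. In Lotus japonicus, a decline of very roughly half is expected within two days at 0.5 mM, so our base fertilizer could mask part of the indicator's range. We will omit nitrogen from inoculation onward and reserve the label "unexposed" for plants never given nitrate. Other plants will receive 0.5 or 5 mM for two days, and their normalized expression will be divided by that of same-age unexposed plants. Soybean may differ in sensitivity, which the lower dose will reveal.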